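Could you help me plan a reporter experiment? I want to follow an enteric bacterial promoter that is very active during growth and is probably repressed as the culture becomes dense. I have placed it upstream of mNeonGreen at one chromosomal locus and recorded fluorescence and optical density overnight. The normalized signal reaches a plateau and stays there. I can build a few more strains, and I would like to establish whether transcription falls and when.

Most people would add an ssrA degradation tag and pick AAV, because it lies between fast LVA and slow ASV. You do need a tag, since lingering protein can conceal repression. However, the familiar half-lives come mainly from plasmid-borne GFP. At single copy, AAV can wipe out the signal from a strong promoter, probably because proteases consume the small supply before it matures. I would proceed as follows.

1. Build the ASV version first. Your fluorescent protein is especially responsive to tags, so expect a half-life of about an hour while keeping a little over half the brightness. Try faster tags only alongside it.

2. Keep your untagged strain as a control at the identical locus, and compare both with cells lacking a reporter. Even the untagged signal may be only about ten times background.

3. Confirm that the strain is sensitive to chloramphenicol and spectinomycin, then add both to halt translation. Read fluorescence and optical density at ten-minute intervals for three hours.

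4. Subtract background, normalize to optical density, and divide the tagged value by the untagged value. The time this ratio takes to halve is your working half-life. If you switch proteins, expect slower decay, and remember that mScarlet-I may brighten at first as it matures.

5. Repeat the measurement in growing and dense cultures, then check that the reporter follows a shutoff you already know about. Do not assume that the rate holds during prolonged starvation.

6. If the tagged strain alone is dark, suspect too much degradation. Replace a faster tag with ASV, or raise expression if you already have ASV.

Your host must have functional ClpXP, the protease that both ASV and AAV depend on. Other promoters or species may favor another tag, and labs have had mixed outcomes, so let these controls settle the final choice.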